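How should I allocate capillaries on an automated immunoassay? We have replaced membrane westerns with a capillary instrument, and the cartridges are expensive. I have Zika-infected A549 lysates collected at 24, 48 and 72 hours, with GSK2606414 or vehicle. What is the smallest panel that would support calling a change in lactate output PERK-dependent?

Most people would check selectivity at 24 hours only, but that can falsely reassure you on any instrument. In this model, the drug tends to spare IRE1α phosphorylation then and partly reduce it at 48 and 72 hours. Don't count on dilution restoring selectivity.

Spend your capillaries on phosphorylated and total forms of both PERK and IRE1α at every time, comparing phospho/total peak areas between drug and vehicle. Skip late ATF4 and XBP1s, which subside despite continued sensor phosphorylation. Replicate independently, since evidence for this timing is sparse. If both ratios fall, test the lactate claim by depleting PERK.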